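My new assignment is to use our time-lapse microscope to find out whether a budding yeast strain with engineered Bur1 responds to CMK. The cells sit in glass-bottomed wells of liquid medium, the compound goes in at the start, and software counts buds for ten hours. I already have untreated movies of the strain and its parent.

Continued budding could fool me, because inhibition in liquid can fade within roughly one division, although agar can maintain it for days. I will first spot serial dilutions of both strains on 10 µM CMK and DMSO plates. After two to three days at 30°C, only the mutant on CMK should fail to grow. In the wells, I will try redosing every 20–30 minutes, backed by a substrate phosphorylation blot at 15 minutes. Sparse cultures might respond better, and labs disagree, so I will check the movies against the plates.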